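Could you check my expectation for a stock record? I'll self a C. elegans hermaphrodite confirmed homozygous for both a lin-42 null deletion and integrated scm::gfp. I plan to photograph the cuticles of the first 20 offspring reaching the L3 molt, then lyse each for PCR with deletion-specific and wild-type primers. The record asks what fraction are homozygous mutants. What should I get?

You'll be characterising a mutant with a reporter on board, and reporters can modify the living processes they are meant to display. That misleads whenever the answer rests on the modified trait.

Here the trait is early cuticle formation. Unmarked lin-42 nulls almost always make precocious alae, whereas those carrying scm::gfp seldom do. Anyone identifying mutants from your photographs would badly undercount them and might discard a good stock.

Your fraction, though, comes from DNA, and you'll test each animal whatever its cuticle looks like. Suppressing alae cannot restore a deleted gene, and a selfed homozygote passes the deletion to all its offspring. Expect all 20 to give the deletion product and no wild-type product, even if none has alae. Run the PCR as planned and enter that fraction.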